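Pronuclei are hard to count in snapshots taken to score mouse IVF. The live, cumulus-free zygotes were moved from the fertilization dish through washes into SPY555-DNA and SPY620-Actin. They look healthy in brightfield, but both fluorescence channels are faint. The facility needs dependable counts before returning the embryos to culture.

Try removing the zona pellucida before adding dye or laser power, which can perturb division. Despite the dyes' small size, removal reportedly makes mouse zygotes much brighter. Watch a few in acid Tyrode's, retrieve them as soon as the zona dissolves, and wash immediately through several KSOM drops. Stain without oil for 1.5 hours in the incubator, using SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Choose new exposures on these embryos, because the old ones may saturate. Support is limited to one laboratory's observation, so compare with intact siblings at identical, unsaturated settings.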